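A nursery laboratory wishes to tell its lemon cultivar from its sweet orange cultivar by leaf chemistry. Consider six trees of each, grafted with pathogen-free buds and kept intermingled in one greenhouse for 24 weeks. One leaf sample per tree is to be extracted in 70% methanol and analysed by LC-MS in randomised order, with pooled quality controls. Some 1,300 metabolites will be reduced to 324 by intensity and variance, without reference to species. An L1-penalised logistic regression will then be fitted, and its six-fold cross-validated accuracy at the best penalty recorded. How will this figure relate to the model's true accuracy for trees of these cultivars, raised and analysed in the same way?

An L1 penalty shrinks most coefficients to zero, leaving a classifier built on a few metabolites that separate the groups well. Its reliability depends on how large the real differences are relative to variation between trees. Lemon and sweet orange differ markedly in their leaf flavonoids and coumarins, with some compounds abundant in one and scarce in the other. Within each cultivar, the grafted scions are clones sharing one greenhouse, so variation should be comparatively small. Many metabolites are therefore likely to separate the two groups with no overlap.

One might wonder whether 324 variables and twelve trees invite fitting noise, particularly when the same folds both choose the penalty and score it. For that to matter, chance patterns would have to compete with the real signal, or accuracy would have to depend on a lucky penalty. Here, a pure noise variable has only a 2 in 924 chance of perfectly separating six trees from six, so fewer than one would be expected among 324, probably with a narrow margin. It would be competing with perhaps dozens of real markers with wide margins. A broad range of penalties should classify every held-out tree correctly, leaving almost no optimism to gain by picking the best.

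The cross-validated accuracy will very probably be 100%, and the true accuracy for new trees of these cultivars, grown and analysed in the same way, will also be at or near 100%.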